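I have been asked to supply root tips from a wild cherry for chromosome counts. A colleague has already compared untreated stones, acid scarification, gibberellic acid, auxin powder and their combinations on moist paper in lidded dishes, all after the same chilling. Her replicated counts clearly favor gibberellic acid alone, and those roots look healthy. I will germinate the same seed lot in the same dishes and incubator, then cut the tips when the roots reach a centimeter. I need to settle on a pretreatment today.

Is there any reason to keep the combinations? There would be if these stones were going into watered pots. Drainage may carry gibberellin away before enough crosses the stony wall, so hormone alone can fail there while a scarified combination that looked poor on paper succeeds. I would then test in pots before dropping anything.

But my seeds stay in closed dishes until I harvest the roots. Her screen already matches the conditions of use, so its ranking applies directly. I will use gibberellic acid alone, with her dose and chilling schedule.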